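Two synthetic DNA designs of equal length can enter a cloning experiment equally abundant, yet one crowds the bacterial plates while the other scarcely appears. The reason is unresolved, and picking extra colonies helps little. Sequencing the plated cells shows what survived.

A plant gene with duplicated first exons can make two transcripts. One primer may copy the minor form more readily, probably because their untranslated leaders differ, so it wins in every replicate. A second primer can expose the error.

Both procedures distort a mixture before anyone counts it.

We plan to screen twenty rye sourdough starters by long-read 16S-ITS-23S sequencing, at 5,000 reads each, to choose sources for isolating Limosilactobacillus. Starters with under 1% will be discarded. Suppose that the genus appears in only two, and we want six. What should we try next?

This screen also counts only what survives processing. Whatever is recovered poorly looks scarce, however long you keep counting.

| Role | Cloning | Plant gene | Sourdough |
|---|---|---|---|
| Mixture | Designs | Transcripts | Bacterial DNA |
| Uneven step | Unresolved | Amplification | Unknown, perhaps amplification or classification |
| Poor remedy | More colonies | More replicates | More reads |

You could therefore throw away rich sources. Long-read 16S-ITS-23S profiling can give zero reads for a genus making up 10% or more of a community while finding it elsewhere. Neither depth nor the two positives puts the other eighteen below 1%.

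Experience differs between labs, so check your workflow with a mock community containing sourdough strains. Classify the reads before filtering and denoising, then run short-read 16S on the same eighteen extracts, with known positives and blanks. Keep starters that test clearly above the blanks, and discard negatives only if that assay's validated limit is below 1%.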